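Finding no labelled NAD+ after feeding a mouse labelled nicotinic acid, you might decide that the dose made none of this coenzyme. With the normal pathway blocked, however, NAD+ can rise without carrying the label, probably because an intermediate trades its marked ring for an ordinary one.

You might equally discard an engineered plant because its fluorescent lipid sensor never gathers at the membrane. Direct chemistry can show abundant lipid in such roots. Why the sensor misses it is unresolved.

The mechanisms need not be alike. What the cases share is that the evidence depends on a go-between, which can fail while the process itself succeeds.

**Exercise**

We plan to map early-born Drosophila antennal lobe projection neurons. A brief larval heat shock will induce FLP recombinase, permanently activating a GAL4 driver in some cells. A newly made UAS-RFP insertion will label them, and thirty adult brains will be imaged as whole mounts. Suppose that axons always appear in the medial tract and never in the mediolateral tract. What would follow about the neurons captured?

**Solution**

RFP is the go-between, like the ring and the sensor, and GAL4 activation is the process it is trusted to announce. Should mediolateral neurons express this insertion weakly, a mixed population would look restricted to one tract in all thirty brains. We might then infer a false birth order.

Whether this fly line has that fault is unknown. The mouse reporter TRE-tdTomato-sypGFP does, concealing main olfactory bulb mitral cells that its drivers capture. For now, say only that medial axons are detected with this insertion. Next, pair it with a GAL4 line known to include mediolateral neurons, which should reveal their tract if the reporter is adequate. Repeat the identical heat shock with a reporter inserted elsewhere. Attribute the empty tract to driver or timing only if reporters able to display it agree.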